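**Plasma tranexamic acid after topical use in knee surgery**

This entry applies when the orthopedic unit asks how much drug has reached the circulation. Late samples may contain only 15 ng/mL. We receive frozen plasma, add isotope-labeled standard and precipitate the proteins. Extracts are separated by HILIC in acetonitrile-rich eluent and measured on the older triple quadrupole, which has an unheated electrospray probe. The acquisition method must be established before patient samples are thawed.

1. **Choose the precursor from on-column scans covering m/z 158.2 and 199.3.** The second ion, the acetonitrile adduct, can carry nearly all the signal. Flow injection can exaggerate the protonated ion's share.
2. Start with 75% acetonitrile containing 10 mM ammonium bicarbonate at 0.1 mL/min, nebulizing gas at 1.5 L/min, drying gas at 18 L/min and the desolvation line at 280 °C. These conditions combine retention with strong drying.
3. Record both intensities while varying nebulizing gas and LC flow, because raising either can deplete 158.2. Then lock the settings.
4. If the adduct still dominates, quantify with 199.3 → 95.1 and confirm with 199.3 → 123.2. These skeletal fragments are more selective than solvent loss.
5. Calibrate on area ratios to the labeled standard's adduct, which compensates for fluctuating adduct formation.
6. Compare both precursors' slopes, matrix factors and sample results. Support for this approach is limited to one instrument model, so retain 158.2 if it performs better.
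7. Calibrate down to 15 ng/mL and verify accuracy within ±20% and CV at most 20% there, because signal-to-noise alone establishes neither.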